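A discharge ion source is meant to give vapour molecules a charge so that they can be weighed whole. Feed it very dry gas, however, and small ketones break apart, probably because proton transfer becomes too violent. I mention it because even a reputedly gentle detector can show you its own reaction products. Keep that in mind for your project.

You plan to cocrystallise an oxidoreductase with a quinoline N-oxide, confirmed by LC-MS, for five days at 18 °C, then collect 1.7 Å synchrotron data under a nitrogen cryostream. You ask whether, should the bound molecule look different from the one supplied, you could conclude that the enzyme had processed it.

Between your enzyme's work and your picture of it lies a large input of energy, which can make new molecules unaided. Read beam for discharge, and N-oxide for ketone. Your ligand needn't shatter: its oxygen can transfer from nitrogen to carbon, most plausibly giving the 2-quinolone. Radiation is probably responsible, on limited evidence, so you could announce an enzyme activity that doesn't exist.

Establish the species first, since clean LC-MS speaks only for the stock. Locate the oxygen in omit density, exclude a flipped ring, and refine both isomers identically. Then compare early and late frames. Growth with dose would implicate X-rays, while no change would be inconclusive. Chromatography of unexposed crystals could help, though intact mass cannot separate these isomers. Whatever the cause proves to be, deposit the molecule your density supports, and tell readers which one you supplied.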